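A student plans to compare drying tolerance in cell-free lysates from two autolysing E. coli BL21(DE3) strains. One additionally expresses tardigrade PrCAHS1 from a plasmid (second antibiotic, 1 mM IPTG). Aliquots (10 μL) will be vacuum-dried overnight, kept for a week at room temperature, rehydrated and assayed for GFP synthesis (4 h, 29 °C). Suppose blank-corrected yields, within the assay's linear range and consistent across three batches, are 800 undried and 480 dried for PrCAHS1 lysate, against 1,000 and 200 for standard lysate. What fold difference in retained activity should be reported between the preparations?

Each lysate needs comparing with its own undried value. The PrCAHS1 preparation retains 480/800, or 60%, and the standard retains 200/1,000, or 20%.

The extra plasmid, antibiotic and IPTG burden the cells and could explain the lower starting yield. Could that merely make the lysate look protected? It would require a ceiling on undried output that hid a large loss of capacity. Your readings are in the linear range, the starting deficit is only 20%, and the dried PrCAHS1 lysate makes 2.4 times as much GFP in absolute terms. A weaker start does not explain that.

Those same additions can also change lysate composition. IPTG induces T7 polymerase in BL21(DE3), and expression stress can raise chaperone levels. This limits how much of the benefit you can assign to PrCAHS1 itself, for which you would want an identically induced control expressing an unrelated protein. It doesn't alter the comparison between preparations, which share the drying, storage and rehydration steps.

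The student should report threefold greater retained activity for the PrCAHS1 preparation, 60% versus 20%, after drying and a week at room temperature, giving the absolute yields alongside.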